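Dear student,

Would you expect a fluorescent protein to glow after freezing, ethanol and xylene? Soluble ones disappear from unfixed brain sections, probably escaping through torn membranes. Those fused to proteins that span the membrane several times still trace a neuron's branches. A microscopist who assumes that all are lost sacrifices cell shape needlessly. A signal's fate can differ from its cell's.

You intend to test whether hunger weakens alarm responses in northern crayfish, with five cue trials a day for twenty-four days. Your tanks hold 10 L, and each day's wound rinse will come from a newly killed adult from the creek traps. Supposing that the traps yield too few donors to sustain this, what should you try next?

Your bottleneck comes from treating a signal as no more durable than its living source, a belief that makes people give up what they could have kept. The microscopist distrusts solvents and loses the branches. You would avoid the freezer and lose replicates. We know of no membrane anchor for your cue, however, or any other explanation for its durability.

What we do know is that promptly frozen rinse can alarm these crayfish about a month later, so three donors could cover everything. Collect 100 mL from each, filter, pool, and freeze 10 mL portions at −20°C. Each morning, make one up to 100 mL and use its five doses within 3.5 hours. Success varies among labs, so try your batch against water in normally fed animals before starting, and again each week.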